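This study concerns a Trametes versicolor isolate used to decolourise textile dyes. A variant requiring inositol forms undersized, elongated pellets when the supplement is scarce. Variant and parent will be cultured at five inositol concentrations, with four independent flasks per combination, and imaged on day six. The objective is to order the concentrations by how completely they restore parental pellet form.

Concentrations will be ranked on three separate gaps from the concentration-matched parent: diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area). Object size classes will be set from outlined images, with mats excluded. Gaps and contrasts between adjacent concentrations will carry intervals calculated across flasks.

Area, solidity and morphology number will be plotted individually alongside these endpoints. Morphology number will not determine rank, because it approximates (solidity/aspect ratio)^1.5. Localised return of normal surface hyphae can reduce solidity enough to cancel improved roundness, producing a flat score during recovery.

Discordant measurements will trigger microscopy of pellet margins. No departure from parental solidity will be classed as deterioration until healthy outgrowth, damage and segmentation error have been distinguished. Solidity will enter the ranking only if images confirm that it reflects recovery. This inspection is essential because the proposed mechanism rests on sparse observations in another fungus.

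The order will be checked against length and length per branch of young hyphae on agar. Ties, conflicting endpoints and residual abnormalities will be reported.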